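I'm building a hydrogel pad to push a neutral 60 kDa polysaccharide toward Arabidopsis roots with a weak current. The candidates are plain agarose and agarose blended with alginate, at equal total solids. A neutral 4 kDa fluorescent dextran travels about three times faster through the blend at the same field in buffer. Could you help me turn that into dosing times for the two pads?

Measure with a tracer near 60 kDa before setting any times, because your threefold advantage belongs to the 4 kDa dextran. Even dilute gels sort molecules by size, and the effect need not cancel between recipes. Crosslinked gelatin can carry a large dextran at half the speed of a small one, while an anionic blend can carry it faster than the small one. That can shift a comparison severalfold. The evidence is limited and mixed, so agarose needs its own test.

Run neutral 4, 20 and 70 kDa dextrans through both gels in your root medium, with at least three channels each. Measure each gel's resistance R and calculate E = IR/L from current I and channel length L. Follow the front for equal periods with power on and off, then calculate μ = (v_on − v_off)/E.

Plot μ against size, allowing either curve to rise or fall. Estimate each pad's transit time as thickness/(μE), using the mobility nearest your cargo's size, and confirm it with labelled polysaccharide if you can.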